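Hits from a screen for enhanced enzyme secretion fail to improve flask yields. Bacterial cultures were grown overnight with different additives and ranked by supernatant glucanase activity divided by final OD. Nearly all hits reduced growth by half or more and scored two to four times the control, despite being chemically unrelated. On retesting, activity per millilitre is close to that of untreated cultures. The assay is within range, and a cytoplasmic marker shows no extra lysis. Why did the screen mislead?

The screen most likely selected growth inhibitors because you divided by final OD. If activity per millilitre stays constant while OD falls to a half or a quarter, the score rises two to four times with no extra enzyme. That matches your numbers and explains why unrelated chemicals all looked effective. Your controls already argue against assay saturation and lysis.

The ratio assumes that enzyme accumulates in proportion to final biomass, but secreted activity can plateau with density, so a culture can lose much of its growth and keep its titre. Feedback or limited inducer may cap the titre, or production may be balanced by proteolysis. Alternatively, most of the enzyme is made early, before the treated cultures fall behind. The inhibited cells could really be secreting more each, but that has not increased yield.

Check for a plateau by growing untreated cultures to final ODs spanning your hits, for example by limiting a nutrient, with inducer and harvest time fixed. Hits that lie on this curve of activity against OD need no explanation beyond reduced growth.

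To distinguish the causes, follow the control and three hits in triplicate, measuring OD and activity every two hours through growth and again the next morning. If activity levels off before the growth curves separate, harvest earlier and work on extending the productive phase. If cultures reach the same ceiling at different times, try more inducer or a less repressing carbon source. If activity peaks and falls, or declines in cell-free supernatant at culture temperature, try an earlier harvest, better buffering or a protease-deficient host.

Before screening again, rerank your existing data by activity per millilitre relative to each plate's controls. Plot activity against OD and look for points above the control range, say by three standard deviations. Additives that improved both growth and titre may have been discarded by the ratio, so you may already have real hits. Retest those at three or four doses in flasks, and add each to finished control supernatant to exclude direct effects on the assay.

For the next screen, rank on volumetric activity and keep OD as a separate toxicity flag. If nothing beats the control, test your best original hits by adding them after the culture is dense, when growth inhibition costs less.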